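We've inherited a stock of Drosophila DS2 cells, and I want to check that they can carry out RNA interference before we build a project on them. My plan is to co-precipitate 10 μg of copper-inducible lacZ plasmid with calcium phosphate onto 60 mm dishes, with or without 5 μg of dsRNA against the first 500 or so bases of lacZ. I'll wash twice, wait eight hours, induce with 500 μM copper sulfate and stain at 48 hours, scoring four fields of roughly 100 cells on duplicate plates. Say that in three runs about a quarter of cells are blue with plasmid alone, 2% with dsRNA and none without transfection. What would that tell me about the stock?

A fall from about 25% to 2% blue cells is roughly twelvefold. With around 800 cells scored per condition in each run, that is about 200 positives against 16, and the blank untransfected plates exclude endogenous β-galactosidase as a meaningful contributor.

The main alternative is that long dsRNA suppresses expression regardless of its sequence. This would be a serious concern in many mammalian cells, where it activates PKR and the interferon response. Drosophila cells lack that system and ordinarily tolerate micrograms of long dsRNA well. Toxicity would have to eliminate or silence over nine tenths of the expressing cells, which is unlikely with a clean preparation at this dose.

A second possibility is poorer plasmid delivery, because the dsRNA raises the nucleic acid in the precipitate from 10 to 15 μg. Calcium phosphate transfection is sensitive to that amount, but a 50% increase might plausibly shift efficiency by something like twofold. A twelvefold loss in three separate runs is much more than it should produce. An unrelated dsRNA would formally demonstrate sequence specificity, but neither alternative is likely to overturn the reading.

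The result would therefore be good evidence that the stock carries out efficient RNA interference and is suitable for the project. The 92% reduction describes cells crossing a staining threshold, so it is not an exact measure of mRNA knockdown, and depletion of each endogenous target will still depend on its dsRNA and protein turnover.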